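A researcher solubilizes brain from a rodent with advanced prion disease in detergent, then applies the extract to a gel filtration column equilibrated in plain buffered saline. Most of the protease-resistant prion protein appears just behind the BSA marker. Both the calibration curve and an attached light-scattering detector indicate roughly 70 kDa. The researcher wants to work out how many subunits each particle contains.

**Question 1. Do the matching readings establish dimers or trimers?**

They do not, because detergent could explain both. Large particles probably bind the matrix and are freed by trailing micelles, which elute near BSA. The same abundant micelles can supply most of the scattering.

**Question 2. Which experiment matters most?**

Velocity sedimentation matters most because it avoids the matrix. Layer the load and peak onto sucrose gradients, including one with detergent, after matching their density to the top layer. Run monomer and size standards alongside. Small oligomers will stay near the top. Findings are mixed across labs, so also check your own system by injecting detergent alone and by adding detergent to the running buffer. A matching blank peak implicates micelles, and earlier prion elution suggests adsorption.

**Question 3. What should be reported?**

Where methods disagree, give the sedimentation bound, source, stage and standards. Before testing, write "size undetermined, probably large multimers", since late-disease estimates span hundreds of kilodaltons to megadaltons. Omit "probably large multimers" for early-infection or freshly amplified samples, in which small oligomers can predominate.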